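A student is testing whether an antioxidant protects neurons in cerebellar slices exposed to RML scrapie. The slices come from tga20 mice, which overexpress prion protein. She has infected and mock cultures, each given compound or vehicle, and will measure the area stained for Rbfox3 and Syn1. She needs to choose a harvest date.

**1. Most people would start with the customary six-week harvest. When does that fail?**

It fails in wild-type slices, where RML damage can follow the living mouse's slow timetable. Prion load levels off around week 11, but neuron loss may be undetectable until days 140–168.

**2. Does that delay apply here?**

No, it does not. Her slices overexpress prion protein, and the six-week endpoint was established for such tissue.

**3. What should she do?**

She should harvest at six weeks, confirm loss in infected vehicle slices relative to mocks, and compare compound with vehicle.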